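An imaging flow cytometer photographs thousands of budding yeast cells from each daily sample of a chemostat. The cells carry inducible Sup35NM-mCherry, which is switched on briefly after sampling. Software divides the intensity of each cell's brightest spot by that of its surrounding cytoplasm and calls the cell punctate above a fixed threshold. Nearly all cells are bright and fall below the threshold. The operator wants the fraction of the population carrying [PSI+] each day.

Equating the punctate fraction with prion frequency could label a largely [PSI+] population [psi-]. To see why, let A be fluorescence in an aggregate, S soluble intact reporter fluorescence, and F soluble fragment fluorescence. If the spot occupies a fraction v of the cell image, then approximately

spot/background = 1 + A/[v(S + F)].

Cleavage that preserves fluorescence lowers A and raises F, pushing the ratio toward one without dimming the cell. This unproven mechanism probably explains why Sup35NM-mCherry usually appears diffuse in carriers.

Now let p be the carrier fraction, and let s and b be the punctate fractions of known [PSI+] and [psi-][pin-] controls. The observed fraction is q = ps + (1 − p)b, giving

p = (q − b)/(s − b).

As s approaches b, the data lose their information about p. Therefore, repeat with Sup35NM-GFP or Sup35NM-TagRFP-T, inducing samples and controls identically and just long enough for clear positive-control foci. Gate rings and rods separately, as they suggest new aggregation. Estimate p only when s greatly exceeds b. The formula assumes that the controls behave like your cells, so check isolated clones for SDS-resistant Sup35.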